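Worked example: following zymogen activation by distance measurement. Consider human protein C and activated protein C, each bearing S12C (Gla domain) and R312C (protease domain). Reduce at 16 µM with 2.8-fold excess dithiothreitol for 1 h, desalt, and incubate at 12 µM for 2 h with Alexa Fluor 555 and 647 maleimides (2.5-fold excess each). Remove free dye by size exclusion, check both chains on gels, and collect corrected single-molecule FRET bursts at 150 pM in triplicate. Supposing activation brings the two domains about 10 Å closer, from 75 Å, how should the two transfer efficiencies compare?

Each dye is roughly a kilodalton and hangs from an engineered cysteine, so we should consider whether labelling could distort the protein. To spoil this comparison, it would have to shift the domain arrangement differently in the two forms or prevent the movement. Both carry the same substitutions and dyes, on flexible linkers at sites far too distant to touch each other. Small local effects should therefore be shared, and there is no particular reason to expect them to mask a 10 Å change.

Transfer efficiency follows E = 1/[1 + (r/R₀)⁶], with R₀ roughly 51 Å for this pair. Taking the stated distances as the dye separations, protein C at 75 Å gives E ≈ 0.09, and activated protein C at 65 Å gives E ≈ 0.19.

Activation should therefore roughly double the efficiency, an increase of about 0.10. Both populations lie at the low end of the FRET scale and their histograms will overlap, but the shift in the centre of the doubly labelled population should be measurable across triplicates.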